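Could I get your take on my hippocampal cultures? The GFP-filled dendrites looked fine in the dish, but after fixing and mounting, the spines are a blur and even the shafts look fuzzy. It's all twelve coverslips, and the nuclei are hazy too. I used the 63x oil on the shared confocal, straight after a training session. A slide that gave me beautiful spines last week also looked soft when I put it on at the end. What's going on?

My best bet is a dirty 63x objective, probably with smeared, dried or mixed oil from the training session. Last week's good slide looked soft too, which points to the microscope, so your cultures are probably fine. Keep all twelve coverslips at 4°C in the dark and don't restain anything.

Put the good slide back on and look through the eyepieces. If it is blurry there, suspect the objective or oil. If it is crisp by eye but soft when scanned, go straight to step 3.

1. Clean the objective. Blot off the oil with lens tissue, then wipe once per fresh tissue with the facility's approved cleaner. Clean the coverslip too, since it now carries the same oil. Apply one fresh drop of the correct oil and check for bubbles.
2. Check the hardware. Set any correction collar for your coverslip, normally 0.17 mm, and open any iris fully. Make sure the spring-loaded nose isn't locked in its retracted position, the slide sits flat, and no DIC prism has been left in the light path.
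3. Reload the settings from last week's good image, as trainees may have left the pinhole wide open. For spines, use 1 Airy unit, pixels of about 70 nm and z steps of 0.2 to 0.3 µm.
4. If it is still soft, try another high-aperture objective or another microscope. A sharp image there suggests that the 63x is damaged or has oil inside, or that the confocal needs alignment. Send the facility manager your before and after images and ask for a bead check, and don't dismantle anything yourself.

Only if the old slide becomes sharp while the new ones stay fuzzy would I look at the mounting. Check for #1.5 coverslips, cells facing the slide, no stacked coverslips and a thin layer of properly cured mountant.

Image that good slide for two minutes at the start of every session, and you'll catch this before losing an afternoon.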